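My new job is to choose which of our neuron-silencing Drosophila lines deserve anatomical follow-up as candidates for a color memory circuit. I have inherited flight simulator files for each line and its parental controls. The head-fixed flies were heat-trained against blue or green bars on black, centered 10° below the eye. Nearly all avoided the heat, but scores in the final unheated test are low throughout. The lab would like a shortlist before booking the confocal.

A shortlist only means something if the controls had memory to lose. On black, bars this low can leave normal flies scoring near zero despite good discrimination and heat avoidance. Ranking these files could send us off to image lines picked by noise.

So I will repair the assay first. I will move the bar centers to +20°, which puts the edges of a 20° bar at 0.176 and 0.577 times the drum radius above the eye. I will also level heads under a scaled eyepiece with the clamp in its rig orientation, because upward pitch lowers the frontal image by about the same angle.

Our genetic background may favor a slightly different height. Separate groups of control flies will cover −20° through +30° in 10° increments, scored as (safe time − punished time)/total time without heat. I will compare them with a Kruskal-Wallis test and check the chosen height on new controls.

Then I can rerun the lines and shortlist those that fall below both parental controls. The confocal booking should wait until then.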